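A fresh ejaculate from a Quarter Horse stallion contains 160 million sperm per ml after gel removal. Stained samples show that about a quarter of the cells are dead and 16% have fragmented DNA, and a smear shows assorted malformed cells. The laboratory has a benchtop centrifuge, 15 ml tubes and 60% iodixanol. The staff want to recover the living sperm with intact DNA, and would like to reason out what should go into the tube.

A centrifuged cell sinks through lighter medium and rises through denser medium. Given time, an interface therefore gathers every cell whose density lies between those of its two layers, however different those cells are otherwise.

Stallion semen contains roughly three populations. Many malformed sperm are lighter than 20–25% iodixanol (1.110–1.137 g/ml). Good sperm lie mainly between 20% and 30% (1.163 g/ml). Dead and fragmented sperm lie mainly between 30% and 40% (1.215 g/ml).

It follows that a 20%/40% interface merges the last two populations. Starting the semen within the 40% layer should do the same, since both would rise. To send them in opposite directions, the medium must lie between their densities, at about 30%. The 40% layer then merely catches the cells that sink, while 20% halts the rising good cells and lets the lightest continue.

The procedure follows from this.

1. Two volumes of stock plus one of isotonic buffer give 60 × 2/3 = 40%. Reversing the ratio gives 20%.
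2. Dilute the semen with an equal volume of warm extender, then mix that equally with stock, giving 60 × 1/2 = 30%.
3. Add 2 ml of each in order of decreasing density, so the semen lies in the middle.
4. Apply 1,000 × g for 20 minutes at room temperature.
5. Take off the surface band and collect the 20%/30% interface, staying clear of the 30%/40% interface.
6. Divide band volume times concentration by the number loaded to obtain recovery. Here the tube holds 0.5 ml of raw semen, or 80 million sperm, and about half is a reasonable expectation.

The density ranges come from few animals, so test the prediction. Compare fragmentation, viability, motility and morphology in all bands with the starting semen, looking for damage to accumulate lowest. None of this establishes an effect on pregnancy rates.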